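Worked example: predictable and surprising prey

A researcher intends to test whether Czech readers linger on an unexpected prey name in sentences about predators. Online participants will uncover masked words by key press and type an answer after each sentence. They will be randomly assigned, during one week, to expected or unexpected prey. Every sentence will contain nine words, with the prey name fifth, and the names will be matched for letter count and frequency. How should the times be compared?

Each observation is the interval between the press that reveals a word and the press that dismisses it. It therefore reflects the reader's general pace as well as that word's difficulty, and anything that shifts one group's pace enters the comparison.

This becomes a problem when an earlier group that read short sentences supplies the baseline for longer ones. In online Czech reading with masked words and typed answers, people given lengthened versions spend about a quarter less time on the unchanged words.

Here, both conditions have nine words, the target occupies the same position, and readers are randomized within one period. Whether that gap comes from length or from differences in cohort or setup, none of these separates the two conditions. No length pilot or correction is needed.

Code expected prey as −0.5 and unexpected prey as +0.5. For the fifth word, fit log(time) ~ condition + (1 | participant) + (1 | item), adding a by-item condition slope if supported. Take the condition coefficient b and report 100 × (exp(b) − 1), with its confidence interval, as the percentage effect of unexpected prey.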